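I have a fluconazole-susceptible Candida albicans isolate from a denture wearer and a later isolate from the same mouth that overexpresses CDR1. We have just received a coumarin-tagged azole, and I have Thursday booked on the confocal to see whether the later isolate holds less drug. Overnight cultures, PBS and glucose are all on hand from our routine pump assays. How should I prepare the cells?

Most people would starve the cells in PBS, load them and add glucose, as for rhodamine 6G. That can leave both isolates dark with a coumarin azole, whether or not glucose is present, so both would look resistant. Visible labeling probably requires growth, although that explanation is untested.

Load in rich medium instead. Dilute each overnight culture 1:50 into YPAD, shake for two hours at 30 °C, and add 1 µM probe straight to the culture for another two hours. Keep PBS for the final washes and mounting.

Before Thursday, find the lowest dose that clearly labels your susceptible isolate and run a time course, ideally beside a less potent enantiomer. The probe is an antifungal, and long exposure can boost its own entry, probably by damaging membranes. Image before the two curves separate.

Subtract mean background from mean cell intensity in each image, then average over independent experiments. Trust a dark later isolate only when its susceptible partner is labeled that day, and confirm efflux separately with rhodamine.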